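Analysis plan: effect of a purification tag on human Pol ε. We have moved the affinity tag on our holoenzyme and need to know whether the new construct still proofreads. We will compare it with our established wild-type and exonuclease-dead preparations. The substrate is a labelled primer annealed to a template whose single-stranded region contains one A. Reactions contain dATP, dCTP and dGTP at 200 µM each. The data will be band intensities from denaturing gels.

The identity of the template base decides whether read-through can report proofreading. When dGTP is omitted and the other nucleotides are at 200 µM, wild-type human Pol ε passes a template C about as readily as exonuclease-dead enzyme, mainly by inserting A. Templates with a single A, G or T separate the two enzymes. Ours has an A, with dTTP withheld, so we will use the standard comparison.

1. We will match the three preparations by polymerase activity with all four dNTPs.
2. We will supply primer-template in several-hundredfold excess, so that an enzyme leaving the DNA rarely rebinds a stalled product.
3. We will keep the three nucleotides at 200 µM each, because the difference between the controls can vanish at physiological concentrations.
4. We will incubate at 37 °C and quench samples at one, two, three and four minutes.
5. For each lane, we will calculate percent bypass as 100 × full-length / (full-length + stalled). Unextended primer will be excluded.
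6. We will average the time points provided that products accumulate, plenty of primer remains and the percentage holds steady. A rising percentage suggests rebinding and will prompt a repeat with less enzyme or shorter times.

If the new construct resembles wild type and falls well below the exonuclease-dead control, we will conclude that it retains proofreading in this assay. A shift toward the dead control will be read as evidence of impairment. These values rank enzymes under forced conditions and will not be presented as cellular mutation rates.

The evidence for these base preferences covers few sequence contexts, and results differ among laboratories. Whoever runs the first gel should therefore confirm that the two controls separate. With that routine check met, the analysis will proceed on the existing template.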